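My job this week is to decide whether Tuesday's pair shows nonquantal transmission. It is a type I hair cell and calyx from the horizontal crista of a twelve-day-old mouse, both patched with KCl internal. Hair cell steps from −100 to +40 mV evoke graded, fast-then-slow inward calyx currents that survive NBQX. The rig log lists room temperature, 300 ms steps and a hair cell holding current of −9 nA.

That −9 nA at −100 mV means about 11 MΩ, nearly an open pipette. Depolarizing it would eject K+ onto the calyx, imitating both components regardless of NBQX.

I'll pull up those sweeps without leak subtraction and look for hair cell membrane capacity transients, voltage-gated activation and tails. Their absence would confirm a lost seal. I'll also check the calyx for symmetric on/off jumps and a time constant within about 10% of its own +10 mV relaxation. If the seal failed, this pair shows at most a calyx responding to applied potassium.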